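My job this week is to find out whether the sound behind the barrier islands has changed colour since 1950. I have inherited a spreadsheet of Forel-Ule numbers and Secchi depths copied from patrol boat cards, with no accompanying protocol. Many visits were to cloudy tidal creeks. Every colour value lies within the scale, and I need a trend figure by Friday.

Valid numbers could still mislead me. If the early boats had just Forel's classes 1-11, brown creeks could never score in Ule's 12-21, and completing the kit would manufacture browning. I will therefore go year by year through visits with Secchi depths up to about 2 m, looking for classes above 11. If they are nearly absent where similar visits in full-scale years suggest plenty, I will discard that entire period, clear-water visits included, without waiting for written confirmation. My trend will begin once those classes occur consistently.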